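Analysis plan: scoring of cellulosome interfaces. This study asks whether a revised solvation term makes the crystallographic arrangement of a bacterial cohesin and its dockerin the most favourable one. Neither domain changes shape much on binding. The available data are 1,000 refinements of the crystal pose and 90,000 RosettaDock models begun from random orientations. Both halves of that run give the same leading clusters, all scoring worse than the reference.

The existing models will not decide the verdict, because both halves can miss the same deeper basin and make faulty scoring look sound. We will seek rival poses by low-resolution replica-exchange Monte Carlo, in which hot replicas escape and cold ones explore minima. Four independent simulations will each use three temperatures and five million steps. Poses from the two colder levels with interchain scores of +10 or less will undergo the reference's refinement. A clearly deeper non-native basin means failure. Converged sampling with the native clearly lowest earns a provisional pass, and anything else is inconclusive.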